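A cancer researcher naturally assumes that a tumour which hasn't shrunk hasn't responded. Yet in mice on a fish-oil diet, an inhibitor of lipid metabolism can remove many cancer cells with no measurable change in size. Fluid and dead tissue probably take their place.

Size also deceives when a small tumour grows inside a mouse's cheek. The calipers close on the surrounding muscle as well, so an almost tumour-free animal can qualify for an experiment. In each case, the measurement includes more than its name admits.

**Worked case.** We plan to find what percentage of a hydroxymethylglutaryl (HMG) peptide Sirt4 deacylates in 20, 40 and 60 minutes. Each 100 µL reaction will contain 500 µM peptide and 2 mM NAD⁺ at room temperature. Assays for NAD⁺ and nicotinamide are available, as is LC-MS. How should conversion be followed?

Two of these options measure gross consumption or release, which exceeds the wanted product whenever another route contributes. NAD⁺ turnover is the caliper reading, deacylation is the living cancer, and unproductive hydrolysis is the fluid or muscle. Either cofactor assay would make the reaction look further advanced than it is.

HMG peptide is a true substrate, but it also induces Sirt4 to hydrolyse NAD⁺ with the acyl group left in place. A no-peptide blank cannot reproduce this. Whereas acetyl peptide couples at about 1:1, the sparse evidence for HMG indicates about 40%, so an apparent 20% conversion means roughly 8%.

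Use LC-MS. At time zero and each later point, quench an aliquot with an equal volume of 0.5% trifluoroacetic acid. Quantify both forms against standards, confirm that substrate loss equals product gain, and divide product by starting peptide.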